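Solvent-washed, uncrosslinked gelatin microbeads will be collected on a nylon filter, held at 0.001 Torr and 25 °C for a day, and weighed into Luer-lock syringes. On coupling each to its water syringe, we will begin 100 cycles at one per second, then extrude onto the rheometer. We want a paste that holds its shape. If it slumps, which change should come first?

This draft gives a dried solid under two minutes both to take up water and to react to mixing. When one process must precede another inside so short a window, anything that delays the first leaves less time for the second.

Here the delay comes from high vacuum, which slows bead hydration even at room temperature. Much of the shear probably falls on surfaces that cannot yet adhere, so a slumping paste could wrongly condemn the recipe. Work in this order.

1. Hold bead size, trapped air and cycle count constant.
2. Run three samples as drafted and three that first sit in water for 60 minutes. If the latter regain stiffness, slow hydration is responsible.
3. Soak vacuum-dried beads routinely, or replace the vacuum with 24 hours of drying at atmospheric pressure, 25 °C and about 25% relative humidity.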